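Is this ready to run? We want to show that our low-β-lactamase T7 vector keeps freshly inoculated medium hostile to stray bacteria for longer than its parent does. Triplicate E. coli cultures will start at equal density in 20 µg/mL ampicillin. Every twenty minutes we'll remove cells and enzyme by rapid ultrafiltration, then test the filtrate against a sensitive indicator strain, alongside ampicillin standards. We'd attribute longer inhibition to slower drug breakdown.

Your plan credits one consequence of a change that has two, which can mislead when either could produce the readout. Lowering β-lactamase both preserves ampicillin and reduces what carriers must synthesise. That matters for plasmid retention after induction, where the gain can be just as large without antibiotic, probably because carriers are less burdened.

For burden to supply that rival explanation, though, the readout has to depend on carriers competing with plasmid-free cells. Your indicator meets only filtrate, and makes no marker. You are measuring inhibitory activity directly, and helping to exclude sensitive contaminants at inoculation is a real benefit of slower degradation.

Run it as written. Read the filtrates against your standards, and report how long each culture's medium stays inhibitory.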